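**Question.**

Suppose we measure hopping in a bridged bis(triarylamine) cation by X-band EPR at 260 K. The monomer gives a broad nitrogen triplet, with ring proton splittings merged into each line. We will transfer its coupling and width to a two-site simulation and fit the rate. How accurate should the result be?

**Model answer.** One input is assumed transferable, and errors in fixed inputs migrate into fitted ones. Thus a protein's manganese site, modelled as zinc, refines happily to a falsely low occupancy.

Here the doubtful input is the width, since hopping should average its proton component. Extrapolating from porphyrin dimers, I suspect a poor fit or a rate pushed upward to sharpen the lines.

A match using halved nitrogen couplings and unchanged widths would establish neither negligible protons nor the fast limit, as narrowing and exchange broadening can probably cancel. Measure the proton couplings by ENDOR, exchange them explicitly, and refit the monomer's residual width before fitting the rate. Comparing rates with and without protons should reveal any bias.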